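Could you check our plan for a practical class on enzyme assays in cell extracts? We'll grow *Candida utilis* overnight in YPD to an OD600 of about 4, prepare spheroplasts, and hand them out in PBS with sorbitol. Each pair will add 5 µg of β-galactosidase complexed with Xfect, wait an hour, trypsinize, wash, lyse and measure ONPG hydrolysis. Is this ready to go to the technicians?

One step seems to be there only to open a way for a large molecule. Such steps sound so sensible that people seldom ask whether the molecule would arrive without them. If it would, all that remains of the step is its labor and its damage.

In your schedule, that step is spheroplasting. Beginners will be pipetting cells that burst easily, and a pair who lose theirs in the washes will conclude that little enzyme went in. Meanwhile, the dense culture and the PBS pass as housekeeping, though growth phase and buffer really do affect the yield.

Intact *C. utilis* takes up Xfect-complexed β-galactosidase about as well as spheroplasts do, even though the tetramer is some 465 kDa. You couldn't have deduced that, and how it gets past the wall is still unknown.

So make three changes before sending the plan. Drop the wall digestion, along with the sorbitol. Have the overnight culture diluted into fresh YPD and regrown to early log phase, below OD600 1. Then have the cells washed and handed out at about 4 × 10⁷ per mL in 10 mM MES, pH 6.0, with no salt added. Keep your dose, your hour of exposure and your trypsin step, and expect between two and three times the activity that the standard PBS procedure gives.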